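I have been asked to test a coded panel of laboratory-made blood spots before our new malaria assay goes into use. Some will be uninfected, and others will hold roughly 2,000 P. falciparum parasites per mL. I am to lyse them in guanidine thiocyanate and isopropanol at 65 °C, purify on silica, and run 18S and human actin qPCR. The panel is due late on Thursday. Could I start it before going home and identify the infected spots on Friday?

I should keep the panel dry until Friday. A night in that hot buffer makes parasite DNA undetectable at this density while actin gets stronger, so I would confidently call infected spots clean. The cause is unknown, but a short incubation avoids the loss. I will use 3 M guanidine thiocyanate with 16.7% isopropanol, lyse for one hour at 65 °C, and purify at once. Since actin cannot vouch for parasite recovery, each batch gets a known low-density positive and a blank. If that positive fails, I will repeat the batch before calling anything negative.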